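Compare detergent conditions before assigning heme ligands

When you assign heme ligands from the UV-vis spectrum of a detergent-purified membrane protein, the purification conditions can change the answer. This can happen with human transferrin receptor residues 1–100, fused to maltose-binding protein (MBP) and made in E. coli. Purified in Triton X-100, the fragment shows a split Soret band near 370 and 450 nm, the signature of two cysteine thiolate ligands. Purified in dodecyl maltoside (DDM) at twice the percentage, it shows one band near 385 nm with a shoulder near 455 nm. Its C62A and C67A mutants in Triton also peak near 385 nm. Relying on the DDM preparation alone, you could miss the two-thiolate site.

In the DDM preparation, most of the heme probably loses one cysteine ligand while staying bound. One possible explanation is that DDM separates subunits that each supply a cysteine. Alternatively, the higher detergent concentration or batch variation may disrupt the site or bring along loosely held heme.

Before assigning ligands, split one membrane batch and purify it both ways in parallel. Use 1% Triton to solubilize and 0.1% thereafter for one half, and 2% DDM followed by 0.2% for the other. Use fresh Triton stored at 4 °C in the dark, because peroxides alter heme spectra. Keep imidazole out of the samples, because it displaces cysteine ligands and can erase the split band in either detergent. Record each spectrum against its matching buffer and compare band shapes.

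If the shapes differ, repeat the purifications and add a portion in 1% DDM followed by 0.1%. A difference from Triton at both DDM levels points to detergent type, one only at the higher level points to concentration, and one that does not repeat points to the preparation. None of these outcomes tells you the coordination in native membranes.

Don't assume that the effect carries over to the untagged or full-length receptor, or to other detergents. A single detergent is enough for some proteins: MBP fusions of CD74 residues 1–81 and TNFα residues 1–39 keep their split bands in both Triton and DDM, so DDM alone gives the same assignment. A soluble protein handled without detergent needs no comparison.

For a new membrane fragment, start with the Triton recipe and run DDM beside it. If the spectra match, use whichever is more convenient. If only one recipe reproducibly gives a split band, purify the wild type and cysteine mutants in parallel with that recipe, keeping both the detergent and its concentrations, and report both wild-type spectra.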